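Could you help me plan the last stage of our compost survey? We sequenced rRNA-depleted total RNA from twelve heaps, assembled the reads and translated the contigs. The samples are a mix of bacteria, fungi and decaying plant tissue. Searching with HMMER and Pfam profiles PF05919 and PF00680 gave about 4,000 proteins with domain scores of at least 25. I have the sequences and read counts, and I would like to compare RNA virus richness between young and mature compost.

The usual approach is to tighten the E-value, cluster the hits and count the clusters as viruses, but that can count cellular proteins too. The alignments behind these two RNA-dependent RNA polymerase (RdRp) profiles have included reverse transcriptase (RT) relatives, such as group II intron proteins and maturases. Bacteria and organelles in compost transcribe such genes. Because the profiles learned to recognize them, even an excellent match does not establish viral origin.

I would proceed as follows, giving most care to the first three steps.

1. Download each profile's source alignment for your Pfam release and build a tree. Identify RdRp and RT groups from members with established functions or domains.
2. If both occur, run hmmbuild on each group separately. If the alignment is clean, keep the profile and use an independent RT profile for comparison.
3. Score every hit against both, and subtract the RT bit score from the RdRp bit score. Keep positive differences. Run known RdRps and RTs withheld from profile building through the procedure to decide which differences are too small to call, and leave those unresolved.
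4. Remove survivors with a strong BLAST match to an RT or an RT-like PalmScan core.
5. Require at least two further supports: a PalmScan RdRp core, a Foldseek bit score above 100 against an RdRp, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to the nearest known RNA virus. These are overlapping rules of thumb. Include RTs in the tree so that candidates can fall somewhere other than beside a virus.

Report the survivors at each step for every heap, and only then cluster and compare richness. Otherwise, a change in the bacterial community as compost matures could look like a change in its viruses.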